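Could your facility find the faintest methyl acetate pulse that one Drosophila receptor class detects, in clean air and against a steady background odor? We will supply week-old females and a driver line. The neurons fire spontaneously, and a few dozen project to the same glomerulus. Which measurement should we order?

Your request concerns a barely perceptible signal distributed over many cells with one target. In that arrangement, chance variation can conceal the response in every cell examined separately, even when the total is dependable. Our standard ten electrode recordings might therefore tell you that an effective pulse does nothing.

Please order terminal calcium imaging along with the recordings. A flat spike average doesn't mean the glomerulus will be flat too, probably because imaging collects dozens of axons at once. We can't promise a particular gain, so we will dilute past the electrode limit, measure all labeled terminals together, average repeats per fly, and look for concentration-dependent signals above solvent.

Background odor can reduce firing without reducing terminal calcium, so unchanged images would not establish unchanged sensitivity. We will read them against spike dose-response curves in both conditions.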